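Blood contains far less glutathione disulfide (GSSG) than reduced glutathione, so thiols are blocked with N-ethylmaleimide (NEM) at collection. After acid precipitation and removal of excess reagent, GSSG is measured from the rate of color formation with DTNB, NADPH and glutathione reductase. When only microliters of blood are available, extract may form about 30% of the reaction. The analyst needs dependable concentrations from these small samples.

NEM must be removed because it inhibits the reductase, but the extracting solvent can suppress cycling too, probably by dissolving in the aqueous phase. Customary dichloromethane roughly halves the rate, chloroform is somewhat worse, and ethyl acetate abolishes most of it. Unextracted standards then give underestimates, while matched standards leave the sensitivity poor. Nearly insoluble 1-octanol preserves about 95%.

Dilute 15–20 µL of blood tenfold in hypotonic buffer with 2–2.5 mM NEM. After two minutes, add trichloroacetic acid to 1.5–2% and centrifuge. **Extract the supernatant three times with five volumes of octanol**, shaking for two minutes, spinning and discarding the upper phase. Evaporation is unnecessary.

Bring the extract to pH 7.4, add DTNB and NADPH to 0.15 mM each, and start with reductase at 0.2 U/mL. Record A412 for two minutes at constant temperature. Subtract the blank, calibrate against identically processed standards and correct for dilution.

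The solvent ranking rests on limited work with yeast enzyme and should be checked by comparing processed and plain standards. It should matter less for heavily diluted extracts and does not apply to chromatography.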